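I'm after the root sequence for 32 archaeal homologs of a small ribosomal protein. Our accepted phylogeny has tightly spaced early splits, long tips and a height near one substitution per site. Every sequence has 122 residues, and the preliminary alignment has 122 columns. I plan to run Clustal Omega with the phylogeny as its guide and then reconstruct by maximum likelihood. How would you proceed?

I would proceed as you propose. A trusted guide tree can harm Clustal Omega's deepest ancestors when long, star-like branches come with frequent insertions and deletions, which make gap placement ambiguous. Your 122-residue proteins fill exactly 122 columns, so the alignment has no gaps. With indels that scarce, the choice of aligner or guide should make little difference, even at your depth.

Run Clustal Omega with the accepted phylogeny and give the output the usual inspection, checking that conserved motifs line up. Select an amino acid substitution model with rate variation among sites. Then perform marginal reconstruction on the full alignment, using the same rooted phylogeny, and take the most probable residue at each root position.

Expect an ancestor of 122 residues. Some positions will be uncertain because repeated substitutions on long branches erase information, and changing aligners will not restore it. Report the posterior probability for every site, along with plausible alternatives where support is low.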